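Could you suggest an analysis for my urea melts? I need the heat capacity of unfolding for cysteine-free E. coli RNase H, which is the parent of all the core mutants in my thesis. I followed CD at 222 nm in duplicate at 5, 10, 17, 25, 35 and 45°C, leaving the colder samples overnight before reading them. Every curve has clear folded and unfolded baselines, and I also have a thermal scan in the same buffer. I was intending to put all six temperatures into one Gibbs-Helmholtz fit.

Go ahead with all six. Cold melts cause trouble when apparent ΔG levels off where it ought to fall, which flattens the fitted curve and makes ΔCp too small. Wild-type E. coli RNase H does this below 15°C, but the effect requires one of its cysteines. Your construct has none, it is known to behave normally, and it is the protein whose ΔCp you want. Dropping 5 and 10°C would only discard some of your best information about curvature.

1. Fit each melt to a two-state model with sloping baselines, extrapolating linearly to get ΔG at zero urea. Keep the duplicates as separate values.

2. Check the 45°C samples for aggregation. If you find any, repeat them with shorter incubations and confirm that midpoints from two incubation times agree within about 0.1 M.

3. Convert the temperatures to kelvin and fit all twelve values to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Here Ts is the temperature of maximum stability and ΔHs is the unfolding enthalpy at that temperature.

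4. Use the midpoint of your thermal scan as an extra point at ΔG = 0 only if unfolding was reversible. Recovering at least 80% of the CD signal on cooling is a reasonable standard.

5. Resample the duplicates with replacement within each temperature and refit many times. The spread of the fitted ΔCp values estimates your uncertainty.

6. Plot the residuals against temperature, since resampling cannot tell you whether the model is right. As part of the same routine check, note how far ΔCp moves when the coldest temperature is omitted. Expect a less precise value that agrees within error.

Report the fit over the full range of 5 to 45°C, and label the result as belonging to the cysteine-free protein.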